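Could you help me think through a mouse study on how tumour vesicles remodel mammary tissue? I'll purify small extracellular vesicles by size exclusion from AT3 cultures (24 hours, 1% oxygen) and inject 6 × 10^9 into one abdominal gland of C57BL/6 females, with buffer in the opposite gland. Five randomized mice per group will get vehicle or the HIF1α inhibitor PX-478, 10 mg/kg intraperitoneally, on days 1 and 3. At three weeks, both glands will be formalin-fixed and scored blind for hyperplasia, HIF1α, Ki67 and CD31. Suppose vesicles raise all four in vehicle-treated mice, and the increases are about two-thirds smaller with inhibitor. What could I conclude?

The natural reading is that the vesicle preparation drives epithelial proliferation and vascular growth, and that much of this response depends on HIF1α.

Could a systemic drug simply lower these scores in any gland, vesicles or not? Your contralateral glands address that. They share each mouse's drug exposure and oestrous stage, so the vesicle effect is measured against its own baseline, and general suppression would show on the buffer side. Two modest doses ending about eighteen days before collection are also unlikely to be directly holding down Ki67 at harvest. Interruption of an early step fits much better.

So the reading holds. You could conclude that vesicles from hypoxic AT3 cells induce local hyperplasia, proliferation, vascularization and HIF1α accumulation at three weeks, and that early PX-478 prevents most of this. That is pharmacological support for a substantial HIF1α contribution in the recipient mouse. With five mice per group, two-thirds is a rough estimate, and the remaining response could reflect either incomplete inhibition or other pathways.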